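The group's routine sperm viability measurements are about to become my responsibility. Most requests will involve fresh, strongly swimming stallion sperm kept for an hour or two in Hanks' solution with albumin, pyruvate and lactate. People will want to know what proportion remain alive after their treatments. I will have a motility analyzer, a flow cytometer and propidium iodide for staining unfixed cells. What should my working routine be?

I should check viability against total motility on a lively control, and switch to fixed, dispersed cells if viability is clearly lower. For highly motile stallion sperm in this medium, live propidium iodide readings trail motility by around 20–30 percentage points, so they miss cells that are plainly alive.

Switching means staining with LIVE/DEAD fixable red for 30 minutes at room temperature in the dark, fixing in 2% paraformaldehyde and washing. I then use 1% Triton X for 10 minutes, wash again and acquire in Accumax dissociation solution. The dim population was intact when stained. That brings the deficit down to a few points at worst, and I will confirm it on the same control.

Someone at the next bench asks, "Do we actually know why the live ones go missing?"

Not for certain. The best explanation is that swimmers stick together and get thrown out when the software selects single cells. The remedy works without our settling that, so I will use it for every group in any experiment whose control shows the gap.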